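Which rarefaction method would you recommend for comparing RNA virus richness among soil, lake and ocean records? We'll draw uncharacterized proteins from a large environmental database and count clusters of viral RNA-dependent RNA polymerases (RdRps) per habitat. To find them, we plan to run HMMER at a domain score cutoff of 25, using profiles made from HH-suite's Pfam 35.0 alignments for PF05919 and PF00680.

Your two HH-suite alignments, at a cutoff of 25, are what catch my eye. Their profiles find predominantly reverse transcriptase (RT)-like proteins, so you could be rarefying a list inflated some tenfold.

Separate each alignment by phylogeny into an RdRp group, anchored by named RdRps, and an RT group, anchored by maturases and group II intron proteins. Build profiles from both and rescore your hits. This has precedent, although its cost in missed viruses is unknown. Keep only candidates with the higher score on the RdRp side, then cluster and rarefy those.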